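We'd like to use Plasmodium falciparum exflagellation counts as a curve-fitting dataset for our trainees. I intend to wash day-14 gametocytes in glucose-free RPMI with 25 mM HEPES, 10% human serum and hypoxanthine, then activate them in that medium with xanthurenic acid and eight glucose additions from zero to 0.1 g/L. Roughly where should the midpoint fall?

Your doses go into a medium that is partly a natural fluid, so the lowest dose isn't necessarily a low exposure. A response that its surroundings have already pushed to the ceiling cannot climb further. Snail neurons illustrate this: they respond to added nitric oxide when isolated, but hardly at all among neighbours that make it, probably because they already have all they can respond to.

For your cells, the surrounding supply is serum, worth about 500 µM glucose. Exflagellation levels off near 300 µM, so expect a plateau with no midpoint. Your trainees would infer that glucose does nothing.

To get a curve, hold serum at 0.1% in all three washes and every activation tube. Background glucose then falls to about 5 µM, and counts should rise from none to maximal, passing halfway near 100 µM, or 0.018 g/L. Do keep that trace of serum. Leaving it out makes even glucose-rich samples unreliable, apparently because it provides something else, and the top of your curve would wander between runs. Mix 10 µL serum into each 10 mL of base medium, and prepare all eight doses from that batch.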